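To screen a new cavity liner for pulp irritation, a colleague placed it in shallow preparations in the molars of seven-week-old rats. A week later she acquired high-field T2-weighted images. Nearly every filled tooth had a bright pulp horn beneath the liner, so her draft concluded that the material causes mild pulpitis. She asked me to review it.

I told her to examine untreated, age-matched molars first, because healthy horns in young rats are almost always bright. Signal confined there neither demonstrates nor excludes irritation. With caries, advancing inflammation enlarges the bright area without detectably raising its peak, and severe inflammation at an exposure looks focally dark. She should therefore reread adjacent slices for spread beyond the normal horn and for dark zones, marking horn-only teeth as indistinguishable from normal. Those patterns are unvalidated under liners, and any claim of mild pulpitis needs matched histology.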